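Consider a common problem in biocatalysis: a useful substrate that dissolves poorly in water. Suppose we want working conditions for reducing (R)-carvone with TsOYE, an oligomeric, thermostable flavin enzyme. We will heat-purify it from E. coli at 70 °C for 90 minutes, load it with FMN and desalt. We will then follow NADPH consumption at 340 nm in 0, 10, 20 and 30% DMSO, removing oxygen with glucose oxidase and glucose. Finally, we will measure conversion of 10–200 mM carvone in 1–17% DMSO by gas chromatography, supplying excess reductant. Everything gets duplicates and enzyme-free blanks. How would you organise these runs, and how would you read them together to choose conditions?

Your two assays answer different questions: NADPH consumption shows how the enzyme tolerates DMSO, while GC shows whether better substrate delivery repays any loss of activity. Carvone dissolves to only roughly 10 mM in water, so expect a second phase in much of the GC series.

DMSO could also alter subunit assembly. To spoil your choice, that would have to affect the two assays very differently, for example through dissociation at low protein concentration. Substantial disruption of such a stable enzyme seems unlikely at 17% or less, and GC measures the net effect anyway. It only limits your mechanistic explanation.

The oxygen scavenger also makes peroxide and gluconic acid, and peroxide can epoxidise enones. In a sealed cuvette, though, dissolved oxygen limits each to roughly 0.25 mM, which is unimportant for a short, buffered assay near neutrality. Continued aeration would make more, so keep vessels closed. Plastic and septa can absorb carvone, potentially making substrate loss look like conversion, particularly at 10 mM. Glass vials, PTFE-lined caps and direct product measurement deal with that.

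I would go ahead using one desalted enzyme batch, quantified by bound flavin, at a fixed pH and temperature. Run the initial rates at one fully dissolved carvone concentration, perhaps 1 mM, subtracting both the enzyme-free drift and the rate without carvone. Then cross 10, 50, 100 and 200 mM carvone with about 1, 5, 10 and 17% DMSO, counting solvent from the stock and adding carvone neat where necessary. Keep mixing constant and extract whole vials at early and late times with an internal standard. Choose the lowest DMSO level giving near-maximal dihydrocarvone concentration at acceptable conversion and diastereomeric purity. If product rises while the cuvette rate stays flat or falls, improved delivery is the likeliest explanation; if both fall, use less DMSO. Where they disagree, let GC decide.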